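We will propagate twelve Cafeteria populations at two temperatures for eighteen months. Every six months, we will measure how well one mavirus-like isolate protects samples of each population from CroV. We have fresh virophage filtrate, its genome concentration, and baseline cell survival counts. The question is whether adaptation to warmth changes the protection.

The comparison requires equally active inoculum at every date. Frozen filtrate reportedly loses infectivity, which could masquerade as lost protection even at matched genome doses. We will therefore regenerate inoculum from one frozen carrier clone.

We will filter the stock twice at 0.22 µm and let it integrate for a week, without CroV, into a host lacking inducible virophages. Cultures averaging 0.1–0.3 polymerase B copies per genome will be cloned by dilution. Carriers and unmodified host will be cryopreserved.

Before each assay, we will induce the chosen clone with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Its twice-filtered lysate will be amplified once in unmodified host, with virophage at MOI 0.01 or lower and CroV at 0.1, then refiltered, refrigerated and used within two weeks.

Because long-term recovery is undocumented, each batch must show CroV-dependent multiplication and the expected sequence. We will repeat the baseline with clone-derived inoculum. Protection, defined as survival with virophage minus survival with CroV alone, will be modelled against temperature, time and their interaction, with population as a random effect.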